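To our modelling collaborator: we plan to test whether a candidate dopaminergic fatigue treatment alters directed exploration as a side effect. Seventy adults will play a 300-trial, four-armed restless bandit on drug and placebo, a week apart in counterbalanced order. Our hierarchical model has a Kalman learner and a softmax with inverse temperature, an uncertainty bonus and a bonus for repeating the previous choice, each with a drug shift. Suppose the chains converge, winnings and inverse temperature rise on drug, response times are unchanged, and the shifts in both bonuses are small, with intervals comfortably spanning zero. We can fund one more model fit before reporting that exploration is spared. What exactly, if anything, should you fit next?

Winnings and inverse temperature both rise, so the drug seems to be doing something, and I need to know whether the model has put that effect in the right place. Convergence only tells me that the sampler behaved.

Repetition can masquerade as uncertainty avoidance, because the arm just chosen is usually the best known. Does your repetition bonus remove all of that overlap? It remembers only one trial. An arm chosen two or three trials ago is also fairly well known, and if people return to it out of habit, the model can most easily express that as dislike of uncertainty.

The fitted uncertainty bonus may therefore be true information seeking minus older habit. A dopaminergic drug could plausibly weaken both, leaving the difference almost unchanged. A flat one-trial bonus cannot exclude this, since it does not measure how long a choice keeps its influence. I cannot tell from your results whether such masking has happened, or in which direction, but it is a direct risk to the claim that exploration is spared.

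I would spend the fit on the same model with the previous-choice indicator replaced by a trace of the whole choice history. After each trial, the chosen arm's trace moves towards one and the others towards zero, at an estimated rate. Give both that rate and the trace's weight a drug shift, retain the shifts on inverse temperature and the uncertainty bonus, and then reassess exploration. Call it spared only if the new interval excludes a change that would matter. I am fairly confident in this choice of fit, and unsure whether the null will survive.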